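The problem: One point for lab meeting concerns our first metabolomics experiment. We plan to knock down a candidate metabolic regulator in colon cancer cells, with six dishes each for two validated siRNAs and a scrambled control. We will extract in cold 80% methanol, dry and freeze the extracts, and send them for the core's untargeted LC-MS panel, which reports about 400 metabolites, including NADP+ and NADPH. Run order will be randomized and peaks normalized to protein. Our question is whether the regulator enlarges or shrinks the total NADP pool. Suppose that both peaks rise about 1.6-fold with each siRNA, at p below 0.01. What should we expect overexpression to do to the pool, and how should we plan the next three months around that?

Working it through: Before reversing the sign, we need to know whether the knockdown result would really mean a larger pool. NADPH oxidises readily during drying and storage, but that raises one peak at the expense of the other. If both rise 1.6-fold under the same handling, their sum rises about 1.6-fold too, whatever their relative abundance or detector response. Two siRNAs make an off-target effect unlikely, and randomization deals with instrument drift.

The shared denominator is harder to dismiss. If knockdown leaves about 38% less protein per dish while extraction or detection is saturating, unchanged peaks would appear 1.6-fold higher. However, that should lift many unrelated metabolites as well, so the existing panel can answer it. A median near one would clear the denominator, but would it vouch for these two compounds? Stable metabolites say little about cofactors that can decay during extraction, drying and storage. My argument about the sum also assumes that the same handling gives the same recovery. Yet we are perturbing metabolism, so the knockdown extracts may differ in thiols, acidity or ions that suppress the signal. If they delivered twice the fraction that controls did, a real 20% fall would appear as our 1.6-fold rise. Both siRNAs would share that error, and more dishes would only make it more significant.

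I cannot say that this will happen, but the panel cannot exclude it. I would therefore leave the pool's direction open, and with it the prediction for overexpression.

I would spend the first three weeks repeating the knockdown in fresh cells. We should quench in cold acidic acetonitrile, methanol and water, neutralise within about three minutes because acid destroys NADPH, and measure both forms the same day by targeted LC-MS against fresh standards. Separate spikes of each form at extraction must show that recovery differs between groups by far less than the claimed effect.

We can then sum the moles per unit protein and let that result set the hypothesis. The remaining weeks go to rescue and overexpression, measured the same way.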